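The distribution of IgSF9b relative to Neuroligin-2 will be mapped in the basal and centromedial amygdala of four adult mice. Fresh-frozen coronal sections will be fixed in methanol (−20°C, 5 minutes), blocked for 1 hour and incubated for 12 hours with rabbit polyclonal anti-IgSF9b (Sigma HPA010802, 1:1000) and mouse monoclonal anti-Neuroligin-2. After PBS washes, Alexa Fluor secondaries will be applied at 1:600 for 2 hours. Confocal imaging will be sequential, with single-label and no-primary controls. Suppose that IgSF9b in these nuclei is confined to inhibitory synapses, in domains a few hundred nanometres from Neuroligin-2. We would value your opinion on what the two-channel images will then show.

The main limit on what you see will be optical. With a high-NA objective, confocal resolution is roughly 200–250 nm laterally and 500–700 nm axially, so your proposed separation is close to the limit. Pairs lying side by side will have distinguishable centres, whereas pairs stacked in depth will merge. Chromatic misregistration could add an offset, but it is usually smaller laterally than your separation and runs in a consistent direction. Multicolour beads will let you correct it.

The polyclonal could also bind something other than IgSF9b, which neither single-label nor no-primary controls would reveal. However, off-target staining would need to be abundant and punctate to obscure the pattern, and would itself need to be synaptic to imitate consistent pairing with Neuroligin-2. Nothing here makes that especially likely. Scattered unpaired puncta are more plausible, and knockout tissue would be the way to assess them if you wanted to interpret them.

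Your anti-mouse secondary may detect endogenous IgG in unperfused tissue, but this should be mainly vascular, recognisable by shape and visible in the no-primary control.

I would expect punctate staining in both nuclei, with many IgSF9b puncta immediately beside or partly overlapping Neuroligin-2 puncta. Some pairs will look coincident, and some Neuroligin-2 puncta may lack a partner. Pixel overlap may consequently be modest despite a close association. Acquire stacks with pixels of about 70–90 nm and compare centre-to-centre distances with a shifted-channel control, which should show an excess of neighbours within a few hundred nanometres.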